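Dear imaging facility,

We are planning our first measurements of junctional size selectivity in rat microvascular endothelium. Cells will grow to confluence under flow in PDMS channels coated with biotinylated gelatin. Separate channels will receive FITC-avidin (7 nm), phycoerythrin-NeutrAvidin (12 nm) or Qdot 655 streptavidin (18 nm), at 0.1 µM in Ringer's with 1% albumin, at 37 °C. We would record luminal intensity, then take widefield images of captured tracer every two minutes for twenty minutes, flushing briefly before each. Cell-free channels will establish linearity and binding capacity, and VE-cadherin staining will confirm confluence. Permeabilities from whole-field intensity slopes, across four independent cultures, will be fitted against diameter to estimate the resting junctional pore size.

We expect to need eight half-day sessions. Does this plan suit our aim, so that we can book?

To turn these slopes into a pore size, we need the accumulating light to come from tracer that crossed intact junctions. Let's see where a molecule leaving the lumen can end up. It may pass through a junction and bind biotin, pour through an occasional gap, stick to the cell surface, or enter a vesicle. A brief flush removes free tracer, but whole-field widefield intensity adds all four remaining populations together.

That matters most for the largest probe. If resting junctions nearly exclude an 18 nm particle, a few gaps or modest vesicular uptake could supply most of its signal. We would see a flattened size dependence and infer pores that are too wide. VE-cadherin staining can confirm confluence without showing where tracer crossed, and cell-free channels cannot reveal cellular uptake.

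The smallest probe has a separate difficulty. Avidin is strongly positive at physiological pH, unlike NeutrAvidin or streptavidin, so it tends to bind the negative glycocalyx and be internalised. Its charge can also favour passage. We could therefore mistake a charge effect for size selectivity, and we cannot count on these errors cancelling.

Other worries hold up less well. Luminal measurements account for brightness differences, albumin limits adsorption to PDMS and supports the barrier, and biotin binding is strong enough to survive flushing. The capacity checks address overall saturation, while the time course should expose flattening slopes.

I would make two changes before booking all eight sessions. We should replace FITC-avidin with fluorescent NeutrAvidin, and replace whole-field averaging with confocal stacks, using a live membrane outline to measure tracer captured beneath continuous junctions separately from vesicles and focal leaks. Endothelium is thin, so the first session should establish whether that separation works. I am fairly confident that the present plan risks a misleading pore size, although I cannot say by how much, and even the revised value will be an effective estimate.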